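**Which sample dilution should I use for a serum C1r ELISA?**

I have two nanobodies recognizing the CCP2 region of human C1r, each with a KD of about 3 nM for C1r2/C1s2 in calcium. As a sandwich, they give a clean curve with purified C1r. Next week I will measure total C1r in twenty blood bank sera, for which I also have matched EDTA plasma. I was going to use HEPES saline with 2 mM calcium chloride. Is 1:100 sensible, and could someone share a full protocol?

That starting dilution is fine, but replace the calcium with 5 mM EDTA, or you may see almost nothing. In serum, calcium keeps nearly all C1r bound up with C1s and C1q, and the resulting C1 complex probably blocks your epitopes. Your KD values were obtained without C1q and for one binder at a time. Even if a calculation says C1 falls apart at 1:100, detection can still fail there.

1. Make PBS with 0.05% Tween-20 and 0.5% BSA, including 1 mL of 0.5 M EDTA in every 100 mL. Do not add calcium.
2. Mix 10 µL of serum with 990 µL of this buffer. Handle your plasma the same way.
3. Continue diluting in it until samples fall on the curve. A serum at 50 µg/mL is still at 500 ng/mL after the first step.
4. Make the standards in it as well. If you ever calibrate with tetramer, C1r accounts for 0.52 of its mass.
5. Load the coated plate, leave it for two hours at 37 °C, wash and detect. Multiply interpolated values by their dilution factors.

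Preincubation is not known to be needed, but you can compare direct loading against an hour in EDTA at 4 °C.

The evidence behind this protocol is narrow and does not establish complete recovery, so include controls. Run one serum and purified C1r both with and without EDTA. If only the serum improves, you have exposed hidden protein. Check that a higher EDTA concentration brings no further gain, that treated serum matches its plasma, and that different dilutions give the same final answer. Purified C1s and C1r-depleted serum should give background readings. Do not settle for good spike recovery, because added C1r can be visible while the donor's own remains hidden.

Keep some untreated serum if you also want to assay intact C1 or its activity, since EDTA would ruin those measurements.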